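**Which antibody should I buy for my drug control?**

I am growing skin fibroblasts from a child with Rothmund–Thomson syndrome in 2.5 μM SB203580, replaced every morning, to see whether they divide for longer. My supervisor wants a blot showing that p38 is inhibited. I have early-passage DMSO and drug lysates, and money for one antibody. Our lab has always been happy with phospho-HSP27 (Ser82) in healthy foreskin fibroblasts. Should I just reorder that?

**Best answer:** Your lab's experience comes from healthy cells, but your lysates come from a Rothmund–Thomson patient. In these fibroblasts, phospho-HSP27 can stay at full strength under SB203580 even when p38 is blocked. Other kinases can phosphorylate Ser82, so a working drug could look useless.

Buy an antibody to total MK2, which p38 phosphorylates directly. Run your DMSO and drug lysates side by side, with good separation around 45–50 kDa and a loading control that runs elsewhere. The DMSO lane should show a doublet, whose upper band is activated MK2. You have confirmed inhibition if that band vanishes with drug while the lower one stays. If it survives, check your stock and feeding schedule. If the DMSO lane has no doublet, the blot cannot answer the question.

The HSP27 problem is documented in very few strains, so yours may behave differently. You can find out by borrowing some antibody and probing the same lysates. Should that signal persist after the upper MK2 band has gone, leave the dose where it is.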